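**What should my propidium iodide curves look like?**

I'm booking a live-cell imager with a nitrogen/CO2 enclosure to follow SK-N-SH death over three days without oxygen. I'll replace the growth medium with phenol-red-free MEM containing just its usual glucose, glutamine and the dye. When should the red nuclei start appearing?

You may see very few. Your imaging medium lacks serum, and without it SK-N-SH cells supplied with glucose can remain mostly intact through 72 hours of hypoxia. In 10% serum, expect membrane damage from roughly 48 hours.

Experience differs between labs, so use your first booking to compare both media at equal seeding density, with matching normoxic plates. Score the dead fraction daily, since serum changes cell numbers, and subtract each normoxic value. Unless the serum-free wells show clear and at least equal excess death, add 10% fetal calf serum for the whole recording.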